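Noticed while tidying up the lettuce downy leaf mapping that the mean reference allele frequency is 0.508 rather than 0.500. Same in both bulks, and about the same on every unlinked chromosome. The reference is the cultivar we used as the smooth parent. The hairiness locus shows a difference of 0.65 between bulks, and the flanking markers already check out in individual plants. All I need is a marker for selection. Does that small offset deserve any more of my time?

No, go ahead with your marker. An offset of 0.008 is what you'd expect from slight reference bias, because reads carrying the smooth parent's alleles align a little more readily to its own genome. It is the same in both bulks, so it essentially cancels in the comparison, and your difference of 0.65 is already confirmed in individual plants.

Use the closest flanking marker that scores cleanly and distinguishes heterozygotes, or one on each side if you want to catch recombinants. Run both parents and a heterozygote on each plate, and check that the marker is polymorphic before taking it into a different cross.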